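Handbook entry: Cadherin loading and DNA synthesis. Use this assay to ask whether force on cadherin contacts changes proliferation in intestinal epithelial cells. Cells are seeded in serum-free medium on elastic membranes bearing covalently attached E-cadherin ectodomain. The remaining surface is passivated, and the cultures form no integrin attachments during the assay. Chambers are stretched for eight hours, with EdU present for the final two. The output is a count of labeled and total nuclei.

1. Identify what anchors the cells. On matrix, stretch can activate growth-promoting focal adhesion kinase (FAK) and obscure junctional inhibition, which calls for FAK blockade throughout. These membranes engage only cadherins, so proceed without inhibitor.
2. Divide the stretched EdU fraction by a same-day static fraction, because baseline labeling varies.
3. Repeat with control and partial α-catenin knockdown, confirming attachment, to test dependence on the cadherin-actin link.
4. Check the direction across at least four independent experiments, since laboratories disagree about whether such loading slows or speeds growth.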